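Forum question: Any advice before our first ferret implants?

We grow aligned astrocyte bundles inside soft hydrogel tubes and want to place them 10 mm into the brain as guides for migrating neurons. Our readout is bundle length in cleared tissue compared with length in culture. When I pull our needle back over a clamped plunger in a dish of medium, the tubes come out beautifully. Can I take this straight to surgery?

Best answer: Your dish test omits the trip through the brain. Tissue can intrude into even a 420 µm bore, concertinaing your bundle before you start retracting. Give the needle a tear-away cover.

Take snug, thin polyurethane tubing, long enough to grab above the skull while leaving shaft free above it. Heat-seal the end, cut the seal back to 0.5 mm, and put three lengthwise slits through it for venting and tearing. Practise in gel until it stays shut going in and opens with a light tug.

Load the graft, add a sterile cover, and insert through opened dura. Once at full depth, secure the needle and tug the cover upward to split it. Only then retract both, keeping the plunger fixed on its own arm.

Expect a track about 150 µm wider. The approach rests on limited rat observations with axon grafts, so check a few ferrets immediately after delivery. Compare the bundles in cleared 2 mm slabs with their culture images, since a normal-looking tube can hide crumpled contents.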